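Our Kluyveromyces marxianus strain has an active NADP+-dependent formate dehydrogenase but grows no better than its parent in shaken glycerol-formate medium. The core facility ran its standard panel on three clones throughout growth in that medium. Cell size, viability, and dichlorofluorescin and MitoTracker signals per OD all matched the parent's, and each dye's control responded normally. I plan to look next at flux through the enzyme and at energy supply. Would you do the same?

A hasty diagnosis of hidden oxidative damage would send you after a cost your cells do not show. That problem arises when an NADPH enzyme raises reactive oxygen species enough to cancel its benefit, and it calls for comparing both strains with and without antioxidant. Labs see differing responses, so each strain needs checking, but your unchanged dichlorofluorescin and mitochondrial signals already provide that check. Proceed as planned. Measure formate consumption and labeled carbon dioxide release against the parent, compare ATP levels, and examine carbon assimilation if neither explains the result.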